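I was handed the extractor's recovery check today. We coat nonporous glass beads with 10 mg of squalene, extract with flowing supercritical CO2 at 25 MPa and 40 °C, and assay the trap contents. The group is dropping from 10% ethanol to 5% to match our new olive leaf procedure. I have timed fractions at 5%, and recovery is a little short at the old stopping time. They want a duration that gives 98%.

Can I treat the extractable amount as fixed? With leaves I would check each condition's own curve, since weaker fluid sometimes plateaus lower and sometimes catches up. Reports are mixed, and retention by plant tissue is only a suspected cause. But this is a known dose of a CO2-soluble oil on nonporous glass, with no tissue to hold it back. More time should do it. I'll fix the plateau at 10 mg, fit Y = 10 × (1 − exp(−kt)), set t = 3.9/k, and confirm with one run.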